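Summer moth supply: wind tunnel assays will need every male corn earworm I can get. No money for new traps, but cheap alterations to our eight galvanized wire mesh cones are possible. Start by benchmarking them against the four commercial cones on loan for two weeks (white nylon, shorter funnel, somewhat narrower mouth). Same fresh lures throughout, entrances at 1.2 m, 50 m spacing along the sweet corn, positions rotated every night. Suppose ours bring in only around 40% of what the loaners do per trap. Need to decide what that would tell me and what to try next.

With lures, height and spacing matched and positions rotated nightly, a consistent catch of 40% would be hard to blame on bait or location. It would show that your traps leave catchable males in the field. It would not show why, since color, material, funnel length and mouth width all change together.

What does the wire do besides enclose moths? Weathered zinc is dimmer at night than white nylon, which could change how closely males approach. Mesh also shapes the pheromone plume and admits the skylight toward which they climb. A longer funnel gives them more opportunity to turn back, and a wider mouth eases exit as well as entry. Old pheromone residue is conceivable, but nothing here suggests previous use with another species' lure.

Which difference is worth copying first? Shortening funnels means irreversibly cutting traps you cannot replace. The mouths differ only somewhat, and a collar could obstruct arrivals. Color is a large difference that is cheap to change, making it a sensible first trial, though still only a candidate explanation.

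How you whiten them matters, though. Paint adds solvent odor and can clog mesh, so a failure might say little about color, and you could not easily undo it. Solid cloth would block air and light. Open white netting tied around the outside of the lower cone should disturb both much less, and it comes off in minutes.

Simply altering all eight and watching the catch would confuse the alteration with changes in the moth flight. You need unaltered cones on the same nights, ideally while the loaners are still there to show how much of the gap closes.

If the shortfall holds over the first four or five nights, put netting on four of your cones and keep rotating all twelve traps for the remaining time. If the covered cones consistently beat the bare ones, cover all eight. Otherwise, remove the netting and try detachable mouth collars in the same four-against-four arrangement.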